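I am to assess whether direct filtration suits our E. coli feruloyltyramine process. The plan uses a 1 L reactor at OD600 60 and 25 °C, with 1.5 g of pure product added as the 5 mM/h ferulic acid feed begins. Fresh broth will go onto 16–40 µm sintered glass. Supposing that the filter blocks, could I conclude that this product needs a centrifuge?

I would be treating filterability as a property of the compound, when the plan also dictates how its particles begin. Solid supplied at the start can take up new material at many sites, and may leave a mass of small particles that packs tightly. A blocked filter would then reflect the history of the batch.

Here the 1.5 g is a seed dose of roughly 5%. Such seeding makes feruloyltyramine broth prone to clogging, whereas unseeded broth filters well. Fine particles are the probable explanation, though the evidence is limited and sizes are unmeasured. So no, I couldn't draw that conclusion, and I might buy a centrifuge needlessly.

The fair test leaves the crystals out. I'll let dissolved product climb to 1.4–2 mM, nucleate unaided and settle near 0.2 mM. Respiration should fall by about half and recover within five hours. Seeds would remove the concentration spike, but would neither prevent that fall nor improve the titer. I'll vacuum-filter on harvest day and record the time and the loss to the filtrate. Only a blockage under those conditions would count against direct filtration.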